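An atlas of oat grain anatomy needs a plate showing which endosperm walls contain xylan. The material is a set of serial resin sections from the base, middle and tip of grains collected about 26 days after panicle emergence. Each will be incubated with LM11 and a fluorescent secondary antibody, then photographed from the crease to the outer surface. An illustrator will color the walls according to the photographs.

Prepare the plate from sections swollen in urea and treated with NaOH. The reason follows from how the photographs arise.

Fluorescence requires bound LM11, and binding requires xylan backbone that is both present and exposed. Darkness can therefore mean absence or obstruction. Because obstruction differs between tissues, removing just one kind creates a misleading pattern. Arabinofuranosidase removes arabinose, enhancing the aleurone while leaving three to four underlying layers almost invisible. Alkali reveals those layers strongly. It cleaves esters, making acetyl groups the probable obstacle, although ferulate removal and wall loosening could contribute.

The steps follow in order. To open the walls, apply 2 M urea for 30 minutes and rinse. To remove esters, try 0.1 M NaOH at room temperature for 30–60 minutes. Since excess alkali damages sections, settle on the least that brings labeling to a plateau. To protect the antibody, restore neutral pH with PBS before blocking and labeling.

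This reasoning has only qualitative imaging behind it, so verify it at each grain position against neighboring sections given enzyme or buffer, holding exposure constant.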